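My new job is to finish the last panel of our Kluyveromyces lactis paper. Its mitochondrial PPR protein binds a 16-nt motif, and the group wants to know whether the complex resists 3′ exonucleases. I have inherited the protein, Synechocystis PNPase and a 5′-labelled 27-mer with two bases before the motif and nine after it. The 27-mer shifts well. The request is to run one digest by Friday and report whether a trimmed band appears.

A quick report of "no band, no protection" could dismiss a real site. Those nine trailing bases may give PNPase enough purchase to digest straight through the complex, and a good shift doesn't tell me that the protein can withstand a moving enzyme.

I therefore need a 19-mer with the two leading bases, the whole motif and just one base after it, ending in a 3′ hydroxyl. After preincubation and digestion, I'll quantify how much remains full length relative to a sample given protein but no PNPase. I shouldn't expect trimming, and protection may be incomplete.

Without a size change, my controls have to establish specificity. The 19-mer must be degraded with BSA, more protein must rescue more of it, and a similar RNA that doesn't bind must stay vulnerable. A negative would send me back to a gel shift on the 19-mer itself.

Some PPR proteins do stop PNPase on tailed RNA, and reports are sparse and inconsistent, so I'll run the 27-mer beside it to see how ours behaves. If the group wants an edge mapped, I'll try Dis3 with about 9 nt upstream and 12 downstream, expecting a product of 28–30 nt.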